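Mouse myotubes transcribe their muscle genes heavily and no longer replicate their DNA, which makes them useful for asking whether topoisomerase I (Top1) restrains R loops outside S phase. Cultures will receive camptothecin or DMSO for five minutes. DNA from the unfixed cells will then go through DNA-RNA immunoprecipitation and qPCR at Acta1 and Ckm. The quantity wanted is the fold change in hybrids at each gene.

The assay counts only hybrids that survive extraction. Write the signal as H × s, where H is the amount in the cell and s is the surviving fraction. Then:

Measured fold change = true fold change × (s with drug / s with DMSO).

Matched handling would seem to make the last factor one. However, camptothecin holds Top1 on cleaved DNA near the induced hybrids, and SDS denatures the enzyme with the strand still open. Those permanent nicks probably allow hybrids to unwind. DMSO samples have few of them, so the factor drops below one and can cancel a real rise.

To restore that factor, let Top1 close the strand while it is still active. Remove the drug, rinse with PBS, and give every culture 15 minutes in drug-free medium at 37°C. Only then scrape into SDS/proteinase K at room temperature.

This mechanism is inferred, and the interval comes from human cancer lines. Test it in myotubes alongside immediate lysis, expecting larger gains after the wait. Because H can drift meanwhile, report both pulse and recovery times.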